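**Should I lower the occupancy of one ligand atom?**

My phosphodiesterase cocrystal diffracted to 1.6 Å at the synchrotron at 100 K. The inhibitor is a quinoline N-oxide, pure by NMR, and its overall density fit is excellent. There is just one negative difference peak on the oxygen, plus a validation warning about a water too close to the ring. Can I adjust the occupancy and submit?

That water may be your oxygen. These compounds can rearrange to 2-quinolones, apparently during collection, however pure the stock. How often is unknown. Lowering occupancy would account only for loss.

Delete the ligand and nearby waters, calculate a simulated-annealing omit map, and exclude a ring flip. Oxygen density 1.2–1.4 Å from a carbon beside the nitrogen suggests migration. Refine each isomer identically with its own restraints, then compare residual peaks, oxygen B-factors, and hydrogen bonds. Submit whichever the density supports, stating what you added. If neither wins, keep the N-oxide and flag the ambiguity.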